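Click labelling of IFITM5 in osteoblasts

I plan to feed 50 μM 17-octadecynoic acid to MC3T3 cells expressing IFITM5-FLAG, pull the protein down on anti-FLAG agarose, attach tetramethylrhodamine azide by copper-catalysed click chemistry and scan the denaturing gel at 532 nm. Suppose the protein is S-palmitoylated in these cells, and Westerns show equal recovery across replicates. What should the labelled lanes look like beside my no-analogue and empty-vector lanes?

I start with where the label goes. The cells convert 17-octadecynoic acid to its CoA ester, and palmitoyltransferases attach it to cysteines much as they would palmitate. The terminal alkyne remains available for the click reaction, and rhodamine is well excited at 532 nm. With 50 μM analogue and an expressed, enriched protein, several hours of labelling should give enough signal despite competition from serum fatty acids.

Could I lose the label before scanning? The dye is held on through a thioester, which is vulnerable to hydroxylamine, high pH and prolonged heating with concentrated thiols. Equal Westerns would not reveal that loss, because they report only the protein. But nearly all the label would have to come off to erase the band, and near-neutral click conditions followed by brief, mild denaturation should preserve most of it.

Could something else give the same band? Antibody light and heavy chains from the agarose run near 25 and 50 kDa and may pick up a little dye nonspecifically, while free dye runs near the front. Tagged IFITM5 should sit at roughly 15–18 kDa, so a high-percentage gel will separate it from these. Such background would also appear in the controls, provided they go through the same click reaction.

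I therefore expect a distinct fluorescent band at roughly 15–18 kDa in the labelled IFITM5-FLAG lanes, aligned with the FLAG Western band and of broadly similar intensity across replicates. The no-analogue lane should have the FLAG band on the Western but little or no fluorescence there. The analogue-fed empty-vector lane should have neither, although faint background bands may be shared across lanes. Loss of fluorescence after neutral hydroxylamine treatment would confirm that the linkage is a thioester.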